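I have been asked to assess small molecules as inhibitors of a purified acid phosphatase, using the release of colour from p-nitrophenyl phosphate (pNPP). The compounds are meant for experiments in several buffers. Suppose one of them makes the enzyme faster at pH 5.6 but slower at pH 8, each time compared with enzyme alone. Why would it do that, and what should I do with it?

I would have no reason to dismiss that result as a mistake. Cyclic AMP does exactly this to purified Hel, a bacterial acid phosphatase, at 100 µM with pNPP as substrate, whether or not the protein carries a purification tag. It is not a general rule, since the same ligand inhibits N-terminally tagged forms of the related AphA in both conditions.

Nobody knows why Hel responds this way. A change in protonation is an untested idea, and the buffer could be responsible instead, because it usually changes along with pH. I can choose compounds without settling that. What matters is that an acidic screen alone can throw away a real inhibitor, so every candidate needs both conditions before I reject it.

1. I will prepare 50 mM sodium acetate at pH 5.6 with 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. For pH 8, I will try Tris in place of acetate.
2. In each, I will combine 15 nM enzyme, 1 mM pNPP and 100 µM ligand, with separate ligand-free controls and enzyme-free blanks.
3. I will stop timed 60 µL samples in 100 µL of 3 M NaOH and read at 405 nm, so that the pH dependence of the colour cannot distort the comparison.
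4. I will make sure the controls rise clearly above the blanks, incubating longer at pH 8 if needed. A slow reaction is worth waiting for, because inhibition can be stronger where the enzyme is less active.
5. After subtracting blanks, I will divide each linear rate by its own control rate and repeat anything that falls below one.

A ratio above one in acetate and below one in Tris would establish the reversal, without revealing its cause or the crossover pH. I will keep any compound that reproducibly inhibits in either condition and confirm it at the pH and in the buffer where it is needed.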